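Someone skimming a sugar-coupling recipe would take pyridine for a mere solvent. Yet it is so plentiful that it can attack a reactive sugar, displacing the activated phosphorus group and forming an unwanted salt. A modest side effect becomes important when its source vastly outnumbers the intended reactants.

**Exercise**

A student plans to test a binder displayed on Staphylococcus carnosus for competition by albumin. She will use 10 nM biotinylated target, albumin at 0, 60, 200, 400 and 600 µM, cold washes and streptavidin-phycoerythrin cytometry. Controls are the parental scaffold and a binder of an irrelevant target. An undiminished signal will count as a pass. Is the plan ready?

**Solution**

Here too, one substance is abundant enough to act in unintended ways. Albumin corresponds to pyridine, although its mechanism is unknown and it cannot be substituted. Limited evidence shows that near-physiological amounts can strengthen the signal of target binders while non-binders remain at background. That gain could offset competition and earn a false pass.

The plan needs one more strain, because both controls are blind to this effect. She should run an unrelated binder of the same target, free of albumin affinity, at all five concentrations. After correcting for background and display and scaling to zero albumin, she should pass the candidate only if it keeps pace with that reference.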